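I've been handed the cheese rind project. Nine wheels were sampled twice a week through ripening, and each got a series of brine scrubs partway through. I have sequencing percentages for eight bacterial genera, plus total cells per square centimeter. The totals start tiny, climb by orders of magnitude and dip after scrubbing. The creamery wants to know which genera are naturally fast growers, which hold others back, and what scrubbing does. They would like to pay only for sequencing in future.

My instinct is to fit Lotka-Volterra dynamics to log-ratios and read growth off the intercepts. But that sets total load to 1 throughout, and these rinds are far from constant.

So my first calculation is var(N/mean N), using all the totals. If it comes out around 1 or higher, I won't give the creamery a growth ranking from percentages. That feels backward, because N multiplies only the interactions. Still, growth is the part that can end up unrelated to an absolute fit, while interactions usually fare reasonably and perturbation effects fare best. A value well below 1 would reassure me.

That rule comes from a little mouse gut work and is untested at much larger variances, so I need to check it on cheese.

1. I'll convert to proportions and smooth with (p + ε)/(1 + 8ε), starting at ε = 0.001 because smaller values can unsettle forecasts. Multiplying by scaled totals gives me abundances.
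2. My denominator will be a genus found in every sample, with the smallest variance of Δlog p/Δt.
3. I'll regress log-ratio change per day on the earlier sample's proportions and a scrub indicator, then log-abundance change per day on its abundances and the same indicator.
4. Both fits get ridge, so that they don't drop different terms. I'll tune three penalties, for growth, interactions and scrubbing, by holding out complete wheels.
5. I'll subtract the denominator's parameters from the absolute estimates and calculate one between-fit correlation per class. For reporting, I'll subtract from each scrub effect that of the genus least disturbed by scrubbing.
6. I'll see whether held-out forecasts beat assuming nothing changes. Success there won't vindicate the growth rates.

I should explain that these coefficients are contrasts, that weak ones may have misleading signs, and that true colonization or extinction is outside the model. Agreement won't prove mechanism either. Sequencing alone may answer the scrubbing question, but for growth they should probably keep counting cells.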